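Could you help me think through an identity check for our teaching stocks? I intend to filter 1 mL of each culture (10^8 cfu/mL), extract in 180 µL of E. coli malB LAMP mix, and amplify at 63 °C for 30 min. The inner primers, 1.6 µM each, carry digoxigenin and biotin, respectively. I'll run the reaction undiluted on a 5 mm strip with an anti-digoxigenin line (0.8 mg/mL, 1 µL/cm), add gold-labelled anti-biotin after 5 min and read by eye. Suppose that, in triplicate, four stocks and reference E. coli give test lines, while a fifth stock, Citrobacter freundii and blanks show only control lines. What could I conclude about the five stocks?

Roughly 10^8 cells reach the filter, and their DNA persists even if they die while waiting. Provided the extraction mix and heat open even 0.1% of them, about 10^5 genomes become available, ample for a 30 min reaction. The positive reference shows that this route works.

On the strip, each amplicon meets unused digoxigenin primer competing for capture. The reaction contains about 290 pmol of that label against roughly 5 pmol of antibody sites, so competition is real. However, strong amplification incorporates a substantial share of the primer, and a visible line needs only a small fraction of sites to hold doubly labelled product. Competition would have to erase the line to mislead, yet the reference at the same density remains visible. An E. coli fifth stock should behave likewise. The clean blanks and Citrobacter also argue against lines from primer dimers or carryover.

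The four positive stocks therefore carry the malB target and are consistent with E. coli, although this establishes neither purity nor strain and would not exclude Shigella. The fifth lacks detectable target and is probably not E. coli, unless its recorded genotype includes a malB deletion. It should be streaked and identified before teaching use.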